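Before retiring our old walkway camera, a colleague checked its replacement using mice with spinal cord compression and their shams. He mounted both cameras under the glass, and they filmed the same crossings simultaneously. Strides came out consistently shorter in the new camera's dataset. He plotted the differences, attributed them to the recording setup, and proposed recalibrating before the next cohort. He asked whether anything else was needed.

His reading is sound. Shorter strides need a second interpretation when they come from groups that may differ in pain, as when a drug or genotype makes compressed mice more sensitive. Guarding can then pass for weakness, and sensory tests, swimming and endpoint rotarod are needed to separate the two.

Here, both datasets describe the very same footfalls. Whatever a mouse felt during a crossing was identical for the two cameras, so pain cannot have produced the discrepancy. He is also making no claim about which animals are stronger. Further behavioral tests would add nothing to this check.

He should proceed with recalibration. Film a ruler lying on the walking surface, set each camera's distance scale, and confirm that both systems define paw position in the same way. Then reprocess the paired crossings and plot each difference against the pair's mean. Calculate the bias and limits of agreement, allowing for repeated crossings by each mouse. If these fall within the lab's preset tolerance, the replacement can go into service.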